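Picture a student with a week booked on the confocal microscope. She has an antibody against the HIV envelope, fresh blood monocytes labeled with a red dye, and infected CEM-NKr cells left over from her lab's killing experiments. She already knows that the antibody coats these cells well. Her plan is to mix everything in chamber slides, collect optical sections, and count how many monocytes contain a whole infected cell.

Before she prepares a slide, she should change her targets. Killing takes only contact, but engulfment requires one cell to enclose another. CEM cells are bigger than monocytes, which is probably why they can go uneaten even when well coated. She could photograph empty monocytes all week and blame a good antibody.

Her default should be the smaller primary CD4+ T cell. She purifies these by negative selection, activates them with phytohemagglutinin for 48 hours, and uses them three to four days after infection. Having 10–40% of live cells positive for p24 is enough.

She coats them with antibody for 30 minutes at 37°C, adds three monocytes per target, and waits three hours. After staining surface CD3 and intracellular p24, she counts monocytes that fully enclose an infected cell, then subtracts the percentage seen with an irrelevant antibody of the same isotype.

Now, laboratories disagree about this line, and the size explanation is unproven. So she should give both targets neighboring chambers and see for herself.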